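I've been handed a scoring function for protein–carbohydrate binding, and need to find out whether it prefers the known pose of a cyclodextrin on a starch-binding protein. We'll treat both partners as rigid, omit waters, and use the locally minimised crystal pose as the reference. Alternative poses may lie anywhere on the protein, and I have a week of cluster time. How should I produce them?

The easy route is to scatter the ligand at random and minimise briefly. But then my reference would begin in its well, while every alternative would need a fortunate landing. A minimiser only finishes a journey that is nearly complete, so a comparison like that favours whichever answer was provided in advance.

Here the crystal pose could win simply because the ring never landed in some groove that the function likes better. I'd be certifying a function with a hidden wrong preference. Between proteins, even about 100,000 random starts can miss funnels deeper than the native. A smaller ligand may be easier to sample, so this is a suspicion to check, and neither polishing my best clusters nor splitting the run would check it.

I'll therefore generate the alternatives by rigid-body replica exchange, and refine afterwards. The protein docking settings are only a starting point. A pilot scan should give me three temperatures, with the ring mostly attached at the lowest, mostly free at the highest, and about 25% of swaps accepted. I'll add a loose distance restraint and launch four independent runs from random placements. Then I'll refine the non-clashing poses from the two cooler levels exactly as I refine the reference. Any clearly deeper wrong basin fails the function. A provisional pass requires repeated binding and release, agreement between runs, and the crystal basin clearly lowest.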